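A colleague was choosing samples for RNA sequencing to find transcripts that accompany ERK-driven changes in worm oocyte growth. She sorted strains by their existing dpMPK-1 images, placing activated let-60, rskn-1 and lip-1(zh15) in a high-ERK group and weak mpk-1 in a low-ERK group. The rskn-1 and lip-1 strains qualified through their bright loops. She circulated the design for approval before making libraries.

The groups need revising, because a bright loop does not show that a strain shares the Ras state. The small oocytes of activated let-60 are linked to precocious signal in early pachytene. Deleting rskn-1 leaves oocytes normal, counteracts activated Ras and aggravates weak mpk-1. For oocyte growth it acts like reduced signaling, so averaging it with let-60 could cancel the very differences she wants. That direction rests on one allele and mostly qualitative imaging, and she should confirm it in her stock.

The lip-1 label is also insecure. Even with zh15, different laboratories see reduced, normal or elevated staining.

She should first prelabel the genotypes with distinct markers, stain them in one pool, and score each region at an exposure set on wild type. Most importantly, she should cross both uncertain mutations into activated let-60 and weak mpk-1, measuring oocytes at 20 and 25 °C. A strain earns the high label by enhancing the former and suppressing the latter, ideally with support from HTP-1 phosphorylation. Until then, each genotype should be analyzed as its own group.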